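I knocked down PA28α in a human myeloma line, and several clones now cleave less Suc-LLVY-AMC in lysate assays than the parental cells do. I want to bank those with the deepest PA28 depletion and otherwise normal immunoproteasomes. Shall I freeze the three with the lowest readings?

Select them by blotting every clone for PA28α, PA28β and LMP7. In myeloma cells, this knockdown can also reduce LMP7 and doubly 19S-capped proteasomes, so your weakest lysates may carry extra defects. Conversely, PA28 loss can leave activity almost untouched, as in mouse macrophage gradients. Cleavage cannot vouch for LMP7 either, since accounts of its loss conflict even on the direction of change, without explanation.

Test what holds in your line by assaying parental cells beside knockouts of each protein. Bank clones with low PA28α and preserved LMP7, after checking assembly on native gels.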